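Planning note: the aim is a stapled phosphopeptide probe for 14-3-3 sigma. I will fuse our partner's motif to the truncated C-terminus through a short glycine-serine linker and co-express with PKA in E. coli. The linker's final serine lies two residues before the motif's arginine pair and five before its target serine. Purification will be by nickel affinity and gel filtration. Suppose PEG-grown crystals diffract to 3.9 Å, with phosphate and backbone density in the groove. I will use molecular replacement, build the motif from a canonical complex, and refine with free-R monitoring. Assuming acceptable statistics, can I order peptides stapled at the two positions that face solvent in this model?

Building from a canonical complex works when the phosphorylated residue is known, because its phosphate fixes the sequence register. With a synthetic peptide, the chemistry guarantees that identity. At high resolution, side chains confirm it independently. Your experiment has neither safeguard.

Molecular replacement itself should be reliable for this well-known fold, and PEG crystallisation makes a sulfate mimic less worrying than it would be with ammonium sulfate. Continuous backbone density also supports a bound peptide. None of this identifies the residue carrying the phosphate.

The target serine has the proper PKA consensus and is the likeliest site. The linker serine lacks that upstream arginine pair, so it should be a much poorer substrate. However, prolonged co-expression with PKA can phosphorylate nonconsensus sites in flexible segments, and tethering places the linker at high local concentration beside the groove, where even a weak ligand can bind and be protected. Nickel affinity and gel filtration will not reliably separate these phosphoforms. A phosphorylated linker serine could thus occupy the pocket, possibly in a neighbouring molecule, displacing your assignment by five residues.

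At 3.9 Å, both registers could look like a phosphate on a short stretch of backbone. Missing side chains would be unremarkable, the template would bias the map towards your expectation, and these few residues would barely affect free R. Yet the shift would change which residues contact the protein, so your apparently exposed positions might simply reflect the model you supplied. Even in the correct register, their orientations would be only loosely determined.

I would hold the stapled order. First map the fusion's phosphorylation sites by tandem mass spectrometry, which could dispose of the linker alternative. Then check that an untethered synthetic phosphopeptide binds and tolerates substitutions at your two chosen positions. The intended register may well be right, but this structure alone leaves a material risk of stapling residues needed for binding.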